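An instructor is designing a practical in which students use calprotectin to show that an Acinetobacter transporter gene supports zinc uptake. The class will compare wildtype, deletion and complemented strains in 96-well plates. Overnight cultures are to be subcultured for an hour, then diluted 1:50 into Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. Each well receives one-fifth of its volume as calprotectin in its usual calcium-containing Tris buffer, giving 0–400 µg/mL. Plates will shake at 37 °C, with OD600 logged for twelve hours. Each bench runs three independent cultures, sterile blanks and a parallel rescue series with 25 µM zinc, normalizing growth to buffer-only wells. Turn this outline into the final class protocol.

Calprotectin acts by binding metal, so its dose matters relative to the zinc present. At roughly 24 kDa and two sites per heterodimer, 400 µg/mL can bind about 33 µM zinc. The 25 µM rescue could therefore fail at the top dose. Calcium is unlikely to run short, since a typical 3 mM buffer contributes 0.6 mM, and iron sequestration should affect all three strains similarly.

A shortage shared by all strains can still erase their differences, however, so it is worth comparing what is removed with what is put back. Iron is at least supplemented. Manganese is stripped by Chelex, bound by calprotectin and never replaced. If it limits growth, wildtype may do as badly as the mutant despite taking up zinc normally.

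The class should use MnCl₂ at 25 µM final throughout, exceeding the roughly 17 µM that the top dose can hold at one manganese per heterodimer. The main series receives no zinc, and the rescue receives 25 µM, interpreted cautiously at the highest dose. Cultures, dilutions, blanks and twelve-hour logging remain as outlined. Students examine raw growth, normalize to each strain's buffer-only wells, and look for mutant sensitivity that complementation and zinc reverse.

This approach has not behaved alike in every laboratory. Before the practical, one instructor's plate with and without manganese should confirm that the strains grow in the supplemented medium and separate under calprotectin.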